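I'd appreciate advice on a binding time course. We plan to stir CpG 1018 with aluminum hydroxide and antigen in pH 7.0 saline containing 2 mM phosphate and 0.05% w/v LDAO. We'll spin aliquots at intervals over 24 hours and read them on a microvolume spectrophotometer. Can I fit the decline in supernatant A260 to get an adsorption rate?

Start with replicate aluminum-free CpG time courses in your buffer, with and without LDAO, spun identically and read against matched blanks. Labs have had differing outcomes, so you need your own comparison. Readings lower with detergent, beyond replicate scatter, reveal interference.

LDAO at 0.05% draws CpG 1018 out of solution by itself, even when pH 7.0 saline stays clear, so your decline need not be all adsorption. Trim the detergent as far as antigen solubility allows, and fit the rate once aluminum-free recovery, with antigen, holds throughout.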